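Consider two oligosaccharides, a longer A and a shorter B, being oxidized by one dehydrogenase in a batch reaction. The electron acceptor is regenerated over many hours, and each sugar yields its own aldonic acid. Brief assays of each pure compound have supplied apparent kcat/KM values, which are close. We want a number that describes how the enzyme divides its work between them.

Under simple competition, both sugars react with the same free oxidized enzyme, E. Thus d[A]/dt = −kA[E][A] and d[B]/dt = −kB[E][B], where kA and kB are the efficiencies operating in that vessel.

Dividing eliminates E, leaving d ln[A]/d ln[B] = kA/kB. Integrating, and writing each remaining fraction as 1 − f, gives

S = kA/kB = ln(1 − fA)/ln(1 − fB).

Inserting the brief-assay constants predicts S near one, but assumes that they carry over to a long, mixed reaction. They may not, and the longer chain can be favored severalfold. Evidence for this is scant and the mechanism unresolved. Simple competitive product inhibition cannot explain it, since that only lowers E, which cancels.

We therefore measure the right-hand side. React equimolar A and B together in triplicate with the real acceptor system, and quantify both sugars and acids chromatographically at several intermediate times. At completion the logarithms are undefined. Each sugar plus its acid must remain constant, since we assumed no hydrolysis. Compare S with the predicted ratio within their uncertainties, and test added products if S changes over time.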